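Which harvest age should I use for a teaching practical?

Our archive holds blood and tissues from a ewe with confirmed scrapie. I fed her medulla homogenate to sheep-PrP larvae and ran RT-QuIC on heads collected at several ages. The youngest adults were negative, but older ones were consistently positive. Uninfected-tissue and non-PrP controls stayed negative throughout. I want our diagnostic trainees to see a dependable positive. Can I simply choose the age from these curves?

Yes, choose it from the curves. The time to distrust RT-QuIC on fly heads is when the larvae received blood, plasma or another blood fraction. Such flies can become slow climbers and die early while never showing seeding, so those samples have to be judged by PrP-dependent illness against matched controls.

Your larvae received medulla. That is brain tissue, for which seeding in fly heads is an appropriate measurement. Negative young adults followed by positive older ones is what you would expect as seeds accumulate past the detection limit, and your controls argue against both spontaneous conversion and carryover from the food.

Take the earliest age at which independent head pools are all positive under your usual threshold, and move one collection later if you want some margin. Keep the homogenate dilution, rearing temperature and number of heads per pool the same for the practical, and have the trainees run the same negative controls. You do not need climbing tests or survival curves to make this choice.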